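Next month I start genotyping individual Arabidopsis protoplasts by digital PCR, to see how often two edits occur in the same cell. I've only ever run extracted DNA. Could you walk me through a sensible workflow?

I'd partition nuclei from your protoplasts, since whole ones are often 30 to 50 µm across and burst readily in PCR mix, separating the edits. First validate a probe for each edit on extracted DNA, ideally with a reference in a third channel.

Wash the protoplasts twice in W5 at 100 g for two minutes. Release nuclei in cold Galbraith buffer with 0.1% Triton, filter through 20 to 30 µm mesh, wash and count a DAPI-stained aliquot. Add about 1,000 nuclei in 1 to 2 µL per 20 µL reaction, aiming for 0.05 per partition. Skip restriction digestion, partition immediately and heat for ten minutes at 95°C before your usual cycling.

Score double positives as a fraction of reference-positive partitions. A mixture of the two singly edited populations shows how many arise from chance sharing and clumps, while a known double-edited line, if available, measures dropout. Run the final wash to check for free DNA, and rehearse on wild-type material this month. Check that stained nuclei stay intact in your mix, since speed only shortens the exposure. If they don't, use plates as below, or test a chip that takes successive additions (nuclei, then mix, then oil), so that both loci are confined before lysis.

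If the edits are variable indels, use drop-off assays cautiously, because a remaining wild-type allele can mask an edit in the same nucleus. In that case, or if you need zygosity, sort single nuclei into plates and sequence both loci after nested PCR. About 100 gives the frequency within ten percentage points.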